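Dear student,

A cattle geneticist would naturally assume that a breeding prediction calculated from DNA is wholly heritable, and set its leftover noise to zero. But noise does appear, probably through faulty pedigrees and genotypes. Forbidding it should swell the genetic variance and make the prediction look less correlated with the real trait.

A microscopist makes a similar bet by matching scanned molecules to motionless templates. The molecule moves between scan lines, leaving ragged edges, and the software explains these by choosing wrong shapes and excessive tilts. In both cases, something ruled out beforehand returns as an error in the answer. Now to your proposal.

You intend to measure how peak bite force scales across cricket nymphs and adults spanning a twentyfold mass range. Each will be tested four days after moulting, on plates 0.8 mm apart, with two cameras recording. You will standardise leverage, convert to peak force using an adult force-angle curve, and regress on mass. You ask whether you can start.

Your adult curve is a commitment like the zero noise or the motionless molecule: it decides that every cricket bites best at the same angle. Only the fitted line is left to respond if that is false. Nymphs will open wider on your plates, and the curve will probably credit them with a large handicap. If they actually favour wide angles, you will overstate their strength and underestimate the exponent.

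For crickets this is only a suspicion. The evidence for such a shift comes from one leaf-cutter ant species, and yours could run either way.

So please revise first. The best angle can change with size, and one curve for all can push the exponent away from the truth. Unlike the geneticist, you need extra measurements before freeing the assumption, since a single spacing ties angle to mass. Use several spacings within each size class, with at least eight crickets per class. Model each class's curve from its anatomy, fit its optimum, and test for a trend with mass. Then divide each force by the fraction of peak predicted for that size and angle before running your regression.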